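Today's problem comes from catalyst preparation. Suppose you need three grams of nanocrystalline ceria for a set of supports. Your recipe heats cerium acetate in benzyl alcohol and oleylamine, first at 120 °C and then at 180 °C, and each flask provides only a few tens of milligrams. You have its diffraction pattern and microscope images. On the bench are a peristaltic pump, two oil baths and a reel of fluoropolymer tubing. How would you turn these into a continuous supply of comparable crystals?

Feed water alongside your precursor, and let that water boil in the tubing. If you send the reaction mixture through alone, the channel clogs. You may be tempted to add water and then tame it with a back-pressure regulator, or to cut the water down. Resist that, because the boiling seems to be what helps. We think steam shoves the organic droplets forward while crystals keep growing inside them.

Begin with dried cerium acetate at about 0.05 M in seven volumes of benzyl alcohol to three of oleylamine. Bring this at 2 mL/min, and water at 1.5 mL/min, into an unheated T-fitting. Using 1 mm bore tubing, provide three metres at 120 °C, three at 180 °C and three for cooling. You need not copy the long flask holds. Clamp the open end in a vented receiver behind the fume hood shield. You will find an emulsion on top and yellow particles in the phase beneath. Wash those with ethanol and cyclohexane.

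How long is the mixture heated? Tube volume over total flow, πr²L/Q, suggests forty seconds per zone, but steam makes that figure unreliable. Time a tracer, and let the yield guide changes in length.

Next, multiply cerium concentration by precursor flow and by 172 g/mol. Your ceiling is about 17 mg of oxide per minute. Before comparing, correct your powder mass by thermogravimetry, since about a fifth is water, ligand and carbonate. Plan on roughly a gram of powder an hour, some twenty times a small batch's rate, and weigh timed fractions to see that it holds steady.

Finally, compare line broadening and electron micrographs with a batch control. Expect uniform, separate fluorite single crystals, similar in shape but about twice as wide.

Remember that the steam explanation is an inference from one chemistry. Pressure swings, long-term fouling and pressurized running remain uncharacterized, so watch your output as runs lengthen.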